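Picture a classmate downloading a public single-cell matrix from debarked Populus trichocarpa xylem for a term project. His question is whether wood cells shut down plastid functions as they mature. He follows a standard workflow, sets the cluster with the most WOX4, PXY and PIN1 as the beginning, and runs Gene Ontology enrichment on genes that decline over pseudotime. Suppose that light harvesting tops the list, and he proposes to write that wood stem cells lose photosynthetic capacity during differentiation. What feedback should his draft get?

His conclusion depends on the starting cluster being young. Photosynthesis genes are expected in ray parenchyma, and his three markers can put an early-cell label on rays. If that has happened, the decline reflects distance from ray cells, and his ray lineage is reversed. The swap is thinly documented and shows up in some labs' results but not others, so he should test this matrix.

First, he should compare clusters for photosynthesis, meristem-initiation and ANT expression. If his root is high only in photosynthesis, he should rename it putative ray and stop rooting there. A candidate origin has high meristem and low photosynthesis scores. It need not express ANT, as this material contains few or no initials. Any other pattern calls for subclustering and withholding direction until references including cambium are available.

Next, if possible, he should match clusters to microdissected cells, using deposited data or a host lab's help. Making references involves dehydrating 16-micrometer cryosections in 99.5% ethanol, then laser-cutting fibers from transverse sections and pitted vessels and central rays from tangential sections. Each slide supplies one type within 30 minutes, and rays need about sixfold more collection time overall. Amplified mRNA is sequenced from three replicates per type, each around 1.6 square millimeters.

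He should calculate Pearson correlations between each cell's UMI counts and each reference's mean TPM. He should also tally genes raised in both the cluster, relative to all remaining cells, and the reference, relative to both others. The cutoffs are adjusted P below 0.05, at least twofold enrichment and reference mean TPM above 4. Labels go where both measures concur. Rays should show photosynthesis and moderate monolignol expression, vessels the most abundant expansin, and fibers strong secondary-wall expression, particularly of monolignol genes.

Finally, he should look for distinct ray and axial starting points where meristem-initiation genes peak, confirm that cellulose and hemicellulose genes increase toward vessels and fibers, and compare the ordering with serial-section expression. He can then repeat the enrichment for each lineage and rewrite his conclusion from that.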